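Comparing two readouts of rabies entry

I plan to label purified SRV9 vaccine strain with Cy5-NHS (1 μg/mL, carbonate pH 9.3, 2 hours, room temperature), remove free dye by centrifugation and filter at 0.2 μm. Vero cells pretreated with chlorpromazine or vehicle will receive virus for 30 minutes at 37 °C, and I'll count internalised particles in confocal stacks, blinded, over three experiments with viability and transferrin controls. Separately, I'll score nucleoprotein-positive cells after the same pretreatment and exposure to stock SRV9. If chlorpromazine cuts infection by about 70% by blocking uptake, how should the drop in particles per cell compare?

Cy5-NHS attaches to exposed lysines, mainly on the viral glycoprotein, so imaging follows particles into the cell, while nucleoprotein staining reports those that go on to infect. Chlorpromazine inhibits clathrin-mediated endocytosis, a step that both readouts require.

Only the imaging uses labelled virus, so I would consider whether labelling changes the entry route. That would take substantial modification or aggregation. However, 1 μg/mL is only roughly 1–2 μM dye, some of which hydrolyses, so labelling should be light. The glycoprotein's fusion transition is triggered by acid rather than mild alkali, and filtration removes large aggregates. Any modest loss of particles affects the drug and vehicle groups equally.

Internalised particles per cell should therefore fall by about 70% too, to roughly 30% of vehicle. This assumes the usual subsaturating infection, where the fraction of positive cells tracks the number of entry events. Together with reduced transferrin uptake and preserved viability, matching drops would support a block at uptake as the reason for the lost infection.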